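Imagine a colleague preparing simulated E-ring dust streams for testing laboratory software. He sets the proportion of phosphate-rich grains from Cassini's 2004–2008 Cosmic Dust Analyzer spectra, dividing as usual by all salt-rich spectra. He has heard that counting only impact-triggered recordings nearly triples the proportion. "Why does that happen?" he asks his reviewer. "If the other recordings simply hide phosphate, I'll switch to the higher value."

The cause is unsettled. Recordings triggered by Na⁺ lack the 23 u line, which might make phosphate-rich spectra fall out of the salt-rich class. Alternatively, phosphate-rich grains may trigger on impact more readily, in which case the higher value would overstate their share. What is known is that the recognized ones are concentrated in impact-triggered recordings.

He should therefore simulate two streams, one using the phosphate-rich fraction of impact-triggered salt-rich spectra and one using the fraction of the entire class, and accept the software if it handles both.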